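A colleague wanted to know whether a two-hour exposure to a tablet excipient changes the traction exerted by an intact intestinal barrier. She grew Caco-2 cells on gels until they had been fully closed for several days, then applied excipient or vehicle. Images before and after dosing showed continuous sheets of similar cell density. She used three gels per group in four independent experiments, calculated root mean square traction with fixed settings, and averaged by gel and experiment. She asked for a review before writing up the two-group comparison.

The comparison is appropriate. Coverage complicates a traction experiment when fields straddle sheet closure, or when a result from one state is presented as true of all states. Control traction can drop sharply as the last gaps close, and a treatment that prevents the drop can appear to lower traction before closure and raise it afterwards. Questions spanning those states need both groups measured in each.

Here the sheets closed days before dosing and remained continuous, and the question concerns only an intact barrier. Neither group passed through closure during the experiment. Cultures at 80% coverage would answer a question she has not asked.

She should finish as planned. For each experiment, she can take the natural logarithm of treated traction divided by vehicle traction, then calculate the mean and confidence interval across the four experiments. Exponentiating gives the fold change and its interval. She should show the absolute tractions alongside it and describe the outcome as the effect of a two-hour exposure on closed Caco-2 monolayers.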